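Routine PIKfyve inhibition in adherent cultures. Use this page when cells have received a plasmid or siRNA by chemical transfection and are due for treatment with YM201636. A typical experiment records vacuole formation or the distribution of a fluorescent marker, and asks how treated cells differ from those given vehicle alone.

Remove residual transfection reagent before dosing. It can bring YM201636 out of solution in the dish, even when the stock is clear.

1. Warm 8 mL or more of complete medium for each 35 mm dish to avoid chilling the cells.
2. Make the drug dilution in unused medium, since spent medium contains reagent.
3. Rinse **at least three times** with about 2 mL of drug-free complete medium, rocking and aspirating without drying the cells. One change leaves residue, and waiting overnight is no proven substitute.
4. Rinse vehicle and untransfected controls equally to match their handling.
5. Apply the treatment and incubate, timing from this addition to keep exposures equal.
6. Search for particles after dosing and before imaging, using transfected vehicle cells to identify background debris.
7. Give mock-transfected and untransfected cells the same drug medium and compare vacuolation. Vacuoles alone can hide partial loss, because low doses also cause them.

Three rinses is a working rule from bench observation. If precipitate or a weakened mock response appears, increase the rinses before the concentration.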